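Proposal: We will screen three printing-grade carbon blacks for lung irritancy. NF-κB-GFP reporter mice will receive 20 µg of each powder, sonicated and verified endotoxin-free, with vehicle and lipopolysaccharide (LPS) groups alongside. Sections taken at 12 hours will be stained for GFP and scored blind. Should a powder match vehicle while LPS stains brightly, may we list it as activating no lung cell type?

Review: Bacterial contamination is the usual objection to particle work, but your endotoxin testing answers it. My concern is that a powerful stimulus certifies an assay meant for gentle ones. Conditions that suffice for a vigorous process can leave a feeble one at background. Bacterial geneticists meet this when standard agar, formulated for an efficient ammonium pathway, yields no mutants using a less efficient substitute, although they appear with more ammonium.

Your stain is proven only for the vigorous case, LPS, so an irritant could be listed as inert. Carbon can recruit neutrophils and induce chemokines with no GFP staining in any cell, probably for lack of sensitivity.

Please base the listing on qPCR of purified type II cells and lavage macrophages, with at least four independent preparations per group. Sample at 12 hours, adding 3 and 6 hours for macrophages, and measure Cxcl1, Cxcl2, Cxcl5, Tnf and Nfkbia. Reserve "no detectable response" for populations whose targets stay at vehicle levels throughout yet rise with LPS.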